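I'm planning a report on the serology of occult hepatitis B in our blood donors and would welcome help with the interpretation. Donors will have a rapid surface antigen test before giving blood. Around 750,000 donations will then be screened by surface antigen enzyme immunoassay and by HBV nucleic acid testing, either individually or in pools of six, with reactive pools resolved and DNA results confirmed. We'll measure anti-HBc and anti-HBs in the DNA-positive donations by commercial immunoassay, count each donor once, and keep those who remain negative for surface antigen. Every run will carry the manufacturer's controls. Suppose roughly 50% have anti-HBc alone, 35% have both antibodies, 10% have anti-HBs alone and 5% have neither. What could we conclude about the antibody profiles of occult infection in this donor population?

The group most likely to draw questions is the 10% with anti-HBs alone, since missed anti-HBc or false anti-HBs could put donors there. To explain it entirely, however, the core assay would have to miss about one in ten core-positive donors, or the surface antibody assay would have to react falsely in two thirds of core-negative donors. Both are implausible for controlled commercial assays, although a few borderline samples could move. The profile is also biologically credible, for example after infection in a vaccinated person.

Timing matters more for the smallest groups. A single donation cannot separate early or transient infection from persistent occult carriage, particularly when both antibodies are absent. This could reclassify some of the core-negative donors, but would leave the dominant pattern intact.

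You could conclude that about 85% of your confirmed DNA-positive, surface-antigen-negative donors have anti-HBc, most often alone, and that about 45% have anti-HBs, which therefore does not exclude viraemia. About 15% would be missed by anti-HBc screening. Report the anti-HBs-only group as a real minority, noting that core-negative cases may include recent infections unless follow-up shows persistence. These proportions describe infections detectable by your screening, as pooling will miss some of the lowest loads.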